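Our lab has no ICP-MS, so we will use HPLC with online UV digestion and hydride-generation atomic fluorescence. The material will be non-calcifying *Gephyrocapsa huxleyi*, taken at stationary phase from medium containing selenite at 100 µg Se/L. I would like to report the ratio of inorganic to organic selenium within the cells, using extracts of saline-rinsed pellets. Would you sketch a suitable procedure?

Taken straight from those pellets, the ratio would present a wash-dependent number as a property of the cells. Plain rinses leave more selenite in these extracts than phosphate rinses, whereas organic selenium is largely unaffected. That difference is in the vial before any detector sees it, so it applies equally to fluorescence.

Collect the cells at 5,700 × g for 20 minutes at 4 °C, avoiding GF/C filters. Suspend them in ice-cold 0.6 M NaCl, 2.38 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5. Spin for 10 minutes at 3,800 × g and 4 °C, then decant. Complete three such washes, with phosphate in every one. Take matching pellets through three plain washes, and extract both sets alike.

Verify the selenite signal by standard addition and describe it as putative, wash-resistant selenite. The portion removed is thought to be external, but neither preparation proves its location. Quantify the organic compounds in the phosphate-washed set, and publish the ratios from both sets with their wash recipes.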